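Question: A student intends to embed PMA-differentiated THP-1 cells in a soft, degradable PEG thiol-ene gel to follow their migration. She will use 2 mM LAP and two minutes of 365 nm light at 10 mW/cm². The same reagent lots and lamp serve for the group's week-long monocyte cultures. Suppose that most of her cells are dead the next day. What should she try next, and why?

Model answer: A toxic batch or faulty lamp is the natural suspect, but both are shared with cultures that last a week.

What differs is the cells' history when they meet the procedure. Tolerance belongs to a cell in a particular state, and may be lost when that state changes. Her cells have been differentiated and detached before curing, and such macrophages can die where monocytes survive. Free radicals may be responsible, although this is unproven. She could wrongly abandon the gel as unable to support macrophages at all.

She should next encapsulate suspension monocytes, at 5 million/mL, and differentiate them inside the gel with 200 nM PMA for 72 hours, then wash at least twice. Because findings conflict between laboratories, she should run her original order alongside, counting live and dead cells on days 1, 3 and 7. Finally, she should release cells with collagenase and check that their CD11b and CD68 resemble those of macrophages made on plastic.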